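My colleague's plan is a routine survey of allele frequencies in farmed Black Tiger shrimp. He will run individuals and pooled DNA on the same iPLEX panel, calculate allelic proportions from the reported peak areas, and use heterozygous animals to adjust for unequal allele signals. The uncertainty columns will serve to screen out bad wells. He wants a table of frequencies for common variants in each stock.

The laboratory work can stay as planned, but the calculation needs two changes.

First, the uncertainties belong in the proportion itself. In these shrimp, deducting each peak's uncertainty from its area can draw homozygotes into much tighter clusters, with little movement among heterozygotes. Using those columns only for screening can pass avoidable scatter into the calibration. Whether the deduction itself improves final pool accuracy has not been established.

For every well, whether it holds one animal or a pool, he should calculate:

x = area_A − uncertainty_A

y = area_B − uncertainty_B

He can exclude weak assays by dropping those where x + y falls under 3. After that, he should set any surviving negative values to zero and calculate the B proportion. One suitable scale is p = atan2(y, x)/(π/2), with the angle in radians.

Second, the calibration needs the homozygotes as well as the heterozygotes. A tight cluster can still be in the wrong place, and some homozygote means remain roughly a quarter of the scale away from 0 or 1. If AA animals were to average 0.2, a stock carrying only A would also read near 0.2. His heterozygote adjustment would fix the midpoint and still credit that stock with an allele it lacks.

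He should therefore use the called individuals to estimate the mean and standard deviation of p for each genotype at each SNP. He can then draw one straight line from (mean_AA, 0) to (mean_AB, 0.5), and another from there to (mean_BB, 1). Each pool's frequency is read from these lines, with readings beyond the outer means set to 0 or 1. This calibration gives shrimp pool frequencies close to those from genotyping the members one by one.

He should fill his table with these calibrated values and rely most on SNPs whose three clusters stand well apart.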